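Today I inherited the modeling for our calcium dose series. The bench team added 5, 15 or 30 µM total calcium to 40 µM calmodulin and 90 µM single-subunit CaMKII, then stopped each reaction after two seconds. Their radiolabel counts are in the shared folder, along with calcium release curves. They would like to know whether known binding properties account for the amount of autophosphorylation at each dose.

Counting sites comes first. There are 160 µM of them and at most 30 µM calcium, so even excess kinase cannot produce more than 7.5 µM fully occupied calmodulin. I expect far less, given a sluggish C-lobe and an N-lobe that barely holds its ions.

That rules out feeding these doses into Adair-Klotz. Assuming equilibrium could raise my prediction by two orders of magnitude. The accompanying assumption, that kinase accepts only full calmodulin, errs downward by merely a few times.

For a first pass I can load ions in pairs, tracking empty, N-loaded, C-loaded and full calmodulin through time, each with or without kinase. I will subtract bound calcium from the free pool, balance the binding cycles, and fit rates to the release curves. Paired subunits get about one phosphorylation per second when full, and a tenth to a twentieth of that when half loaded.

This simplification tends to run tens of percent high, so the final version gets all nine occupancies. These error sizes are only computational, and our counts will provide an independent test.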